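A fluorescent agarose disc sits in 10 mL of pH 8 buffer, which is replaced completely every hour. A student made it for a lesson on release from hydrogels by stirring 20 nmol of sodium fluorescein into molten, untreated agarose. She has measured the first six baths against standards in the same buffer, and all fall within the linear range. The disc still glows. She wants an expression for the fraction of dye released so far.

Wash readings mislead when they are used to certify that dye remaining after covalent labeling is attached. That situation calls for DMSO dissolution, acetone precipitation and soaking, and a photobleaching check. Here dye was simply stirred into untreated agarose, so none is presumed attached, and the baths measure exactly what she wants.

Bath i removes an amount CᵢV, where Cᵢ is its concentration and V its volume. Complete replacement makes these amounts additive. Dividing by the starting load gives F = V(C₁ + … + C₆)/(20 nmol), with V = 10 mL and concentrations in nmol/mL.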